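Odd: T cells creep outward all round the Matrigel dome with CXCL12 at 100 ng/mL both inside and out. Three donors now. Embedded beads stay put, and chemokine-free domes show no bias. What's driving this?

My bet is a real gradient, since equal added CXCL12 need not mean equal free CXCL12. If cells or matrix remove it inside while the bath supplies the rim, uphill is outward everywhere. Your stationary beads argue against flow or gel movement.

1. The cells may deplete it through CXCR4 uptake or CD26 cleavage. Run your usual density alongside a quarter and a tenth of it. The bias should weaken or start later in sparse domes, with speed largely preserved. Adding about 10 µM sitagliptin tests the CD26 contribution, whereas AMD3100 only shows CXCR4 dependence.

2. Matrigel's heparan sulfate may bind CXCL12, lowering the free concentration inside. That bias should persist at low density. It may fade in plain collagen, though collagen might adsorb chemokine too.

3. CXCL12 may just be speeding up cells that then collect at the edge or follow an oxygen or nutrient gradient. Score outward displacement divided by path length for cells starting well inside the rim, where random movement should average zero. If the bias holds, mix in a few labeled, pertussis toxin-treated cells. Continued outward steering by those still moving suggests a cue other than chemokine.

Start with the density series, comparing the first hour with later ones, since depletion takes time to build. For a more uniform control, use sparse cells in a thin gel and image early.

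Meanwhile, use these domes for speed and report their drift separately, since subtracting it could remove real chemotaxis. Judge direction against chemokine-free domes, and check that CXCL12 in the gel alone turns the cells inward.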